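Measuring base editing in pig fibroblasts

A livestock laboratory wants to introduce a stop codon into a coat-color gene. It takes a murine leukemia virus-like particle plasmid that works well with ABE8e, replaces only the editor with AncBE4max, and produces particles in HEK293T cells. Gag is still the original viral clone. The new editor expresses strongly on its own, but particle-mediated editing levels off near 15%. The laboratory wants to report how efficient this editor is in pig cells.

Before reporting, rebuild the fusion with human-optimized Gag codons, keeping every amino acid. Gag and editor are translated as one protein, so native Gag codons can restrict supply and make the editor look severalfold weaker. Fast ABE8e may tolerate that shortage, and a plateau may only mean that underloaded particles have saturated uptake.

Choose human codons because the producer cells make the protein. Leave the rest of the fusion and the Gag-Pol helper unchanged. Produce both versions in parallel, using 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask. Measure Cas9 and p30 by ELISA, and compare their ratio to assess loading. Run dose curves, then compare several sites at a matched dose.

If cargo and editing rise together, supply was limiting. Unchanged cargo calls for checking fusion expression and the fusion-to-helper ratio. More cargo without more editing points toward guide loading, release, uracil repair or the deaminase. Cargo may roughly double, but the evidence is narrow, so confirm the benefit in pig cells and report efficiency for the formulation tested.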